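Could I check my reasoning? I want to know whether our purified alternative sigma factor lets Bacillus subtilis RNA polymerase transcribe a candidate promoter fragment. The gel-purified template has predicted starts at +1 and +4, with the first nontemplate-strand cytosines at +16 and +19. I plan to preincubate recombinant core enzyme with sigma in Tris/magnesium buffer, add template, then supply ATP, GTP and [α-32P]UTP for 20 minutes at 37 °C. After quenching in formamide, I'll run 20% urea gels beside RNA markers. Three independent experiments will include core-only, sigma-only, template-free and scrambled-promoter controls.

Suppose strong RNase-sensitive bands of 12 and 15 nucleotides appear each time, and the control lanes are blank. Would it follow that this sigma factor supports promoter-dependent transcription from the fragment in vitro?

Omitting CTP should halt the polymerase just before the first cytosine in the nontemplate strand, since that strand matches the RNA sequence. A transcript beginning at +1 would end at +15 and contain 15 nucleotides. One beginning at +4 would meet the same barrier and contain 12. The cytosine at +19 matters only if the enzyme reads through +16, so both proposed bands fit the predicted starts.

Short RNAs can arise without promoter recognition, because core polymerase can initiate at DNA ends or nicks. However, that activity should also appear with core alone or with the scrambled promoter. Bacillus polymerase can also copy contaminating 6S RNA into products of similar length, but those should appear without added template. RNase sensitivity argues against labelled DNA, and the blank sigma-only lane argues against an active polymerase contaminating that preparation.

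Housekeeping sigma carried with the core would likewise be exposed by the core-only control. A trace of another sigma in the purified factor is formally possible, but it would have to survive purification and recognise this particular promoter well enough to give strong bands. Nothing stated points to that combination.

The identity of the shorter band is less certain. It could be a paused, abortive or cleaved product from +1 rather than a separate start at +4, and short RNAs can migrate slightly differently from markers with different terminal phosphates. These possibilities would matter for mapping start sites, but each still requires RNA synthesis dependent on both sigma and the promoter. Similarly, a halted transcript does not demonstrate full-length elongation or activity in cells, and neither is being claimed.

The stated result would support, with high confidence, the conclusion that this sigma factor enables promoter-dependent transcription from the fragment in vitro. The risk of an artefact producing the expected bands while leaving all four controls blank is low, so the experiment should go ahead as planned.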